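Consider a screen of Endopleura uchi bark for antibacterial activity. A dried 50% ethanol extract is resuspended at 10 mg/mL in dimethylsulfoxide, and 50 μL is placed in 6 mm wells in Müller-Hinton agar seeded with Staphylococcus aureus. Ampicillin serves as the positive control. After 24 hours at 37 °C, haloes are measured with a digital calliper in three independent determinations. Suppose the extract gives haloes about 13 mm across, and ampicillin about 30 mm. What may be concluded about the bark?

Each well receives 0.5 mg of extract and 50 μL of dimethylsulfoxide, with no solvent-only well, so let's ask whether the solvent could make the halo. In agar roughly 4 mm deep, a 13 mm circle holds about 0.5 mL. Even if all the solvent stayed inside it, we would average only about 10%. It actually diffuses well beyond that within hours, leaving a few percent at the edge, which S. aureus tolerates. We would expect little or no solvent halo, although a solvent well belongs in the next run. The extraction ethanol was removed by drying.

We could also overread the comparison with ampicillin. Diameter depends on dose and diffusion as well as potency, and bark tannins bind proteins and diffuse poorly. The ratio of 13 to 30 therefore gives no relative potency, and ampicillin simply shows that the assay responds.

We can reasonably conclude that the bark contains material, extractable in 50% ethanol, that inhibits this S. aureus strain in vitro. The halo is modest, extending about 3.5 mm beyond the well, and does not establish killing or therapeutic value. Broth dilution to obtain a minimum inhibitory concentration is the next step.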